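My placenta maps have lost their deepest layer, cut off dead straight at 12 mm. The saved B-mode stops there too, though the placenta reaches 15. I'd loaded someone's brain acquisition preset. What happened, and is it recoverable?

The brain preset almost certainly brought its own depth limit. About 12 mm is typical for a rodent brain, and a straight edge in both the maps and the B-mode points to the end of the acquisition or reconstruction window. Whether you can recover the last 3 mm depends on what was saved.

If you have raw channel data, check the record length. Echoes from 15 mm arrive about 19.5 µs after transmission, compared with 15.6 µs from 12 mm, and you need a little longer for steered angles and the outer elements. Divide the samples per transmit by the stored sampling rate and add the start delay. Receive windows often run beyond the displayed depth, so you may be lucky. If so, beamform one block to 16 mm and look for real tissue below the old edge before reprocessing everything. Resolution may be poorer at the bottom, where fewer elements contribute.

If you only have beamformed IQ, check its depth axis in case the crop was applied on export. If that also ends at 12 mm, or the raw record is too short, the layer cannot be recovered. The upper part is still usable, but report it as partial coverage, compare only matching anatomical regions, and leave it out of whole-placenta measurements.

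For the next session, set both the receive and reconstruction depths to 18 to 20 mm, and confirm that the frame rate and buffers cope with the extra data. Check the inherited frequency, voltage, depth gain and clutter filter too, then save your own placenta preset. Reconstruct a one-second test from the saved file before the real run, making sure you can see tissue beyond the placenta's far edge.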